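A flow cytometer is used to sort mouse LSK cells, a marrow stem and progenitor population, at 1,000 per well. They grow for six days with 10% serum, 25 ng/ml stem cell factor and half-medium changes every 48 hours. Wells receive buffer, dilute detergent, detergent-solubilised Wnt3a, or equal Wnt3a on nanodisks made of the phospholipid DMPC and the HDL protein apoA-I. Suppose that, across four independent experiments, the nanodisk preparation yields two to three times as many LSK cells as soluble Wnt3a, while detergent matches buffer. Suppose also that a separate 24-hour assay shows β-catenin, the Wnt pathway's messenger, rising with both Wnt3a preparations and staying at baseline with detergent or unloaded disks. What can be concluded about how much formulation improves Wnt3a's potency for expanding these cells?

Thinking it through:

A two- to threefold gain across four experiments would be a credible difference between the preparations, so the question is what produces it. Detergent toxicity could make soluble Wnt3a look weak, but detergent matching buffer argues against that. Serum and stem cell factor support growth themselves, yet they are the same in every well and cannot alone explain the difference. The disks might also keep Wnt3a active longer between feeds, which would be a real formulation benefit.

The disks do more than carry Wnt3a, however. ApoA-I with phospholipid is essentially reconstituted HDL, and cholesterol-free DMPC particles readily draw cholesterol out of cell membranes while also supplying lipid. Membrane cholesterol influences growth factor receptor signalling, proliferation and differentiation in marrow progenitors. Over six days, with repeated feeding, the carrier could therefore change how many cells retain the LSK phenotype. Cholesterol removal often restrains progenitor proliferation, so the direction is not obvious, and serum lipoproteins may soften the effect without necessarily abolishing it.

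The unloaded disks in your β-catenin assay seem to cover this, but they show only that the carrier does not activate that pathway within 24 hours. An effect on survival or differentiation through another route would leave β-catenin at baseline. Meanwhile, the expansion experiment has no unloaded disks. If they alone doubled LSK yield, nearly all of your advantage could arise with no improvement in Wnt3a at all. Potency also means the dose needed for a given effect, which a yield ratio at one dose cannot supply.

You could conclude that the complete nanodisk preparation yields more LSK cells under these conditions, but not how much, or even whether, Wnt3a has become more potent. I am confident of that limit, though the carrier's actual contribution is uncertain. Add matched unloaded disks to the six-day culture, and titrate both Wnt3a forms with total disk material held constant in the disk series, comparing each curve against its own carrier baseline.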